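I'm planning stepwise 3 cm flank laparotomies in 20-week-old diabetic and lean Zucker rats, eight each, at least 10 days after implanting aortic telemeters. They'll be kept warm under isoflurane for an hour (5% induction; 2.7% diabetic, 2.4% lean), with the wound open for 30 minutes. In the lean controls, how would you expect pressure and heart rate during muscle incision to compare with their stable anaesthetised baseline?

Let's start with the baseline. Isoflurane dilates vessels and reduces sympathetic drive, so we have a warm lean rat whose pressure sits well below its waking level. When we cut and spread the flank muscle, nociceptors signal to the spinal cord and brainstem, recruiting sympathetic output to the vessels and heart. That reflex needs no consciousness and can persist after withdrawal movements have gone.

Could 2.4% be deep enough to abolish it? If we take the concentration that prevents movement in half of rats as roughly 1.3–1.4%, we are at about 1.7–1.8 times that, where autonomic responses are appreciably blunted. However, isoflurane alone is a poor analgesic, no opioid or local block is described, and a 3 cm incision through the body wall is a strong, sustained stimulus. A flat trace would need almost complete suppression, so a reduced response seems likelier.

We should also consider a reflex in the other direction, since pulling on deep tissue, particularly peritoneum or mesentery, can briefly lower pressure and slow the heart. To reverse our prediction, those dips would have to dominate the incision period. With gentle opening and little visceral handling, I would expect occasional transients at most, and marking each surgical step on the telemetry will help us recognise them.

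So in the lean controls we should expect pressure to rise above the stable anaesthetised baseline during muscle incision, with a proportionally smaller rise in heart rate. As rough estimates, I would pencil in 10–20 mmHg and 10–30 beats per minute, with more confidence in the pressure change. Pressure may still remain below its conscious value, so we should compare against the few minutes just before the first cut, with isoflurane held constant.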